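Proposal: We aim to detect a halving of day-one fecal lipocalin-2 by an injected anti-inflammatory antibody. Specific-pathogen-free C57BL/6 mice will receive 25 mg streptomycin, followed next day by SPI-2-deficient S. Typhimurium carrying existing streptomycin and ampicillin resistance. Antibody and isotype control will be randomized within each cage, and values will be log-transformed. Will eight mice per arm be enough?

Review: Confounding by cage would normally be my first concern, but randomizing within cages takes care of it.

Any sample size here assumes that a procedure which establishes an organism also establishes the response to it. Those outcomes can separate, because depleting the native community changes its membership as well as its size, and the host's reaction can depend on what is left.

Here streptomycin may deliver heavily colonized controls with almost no inflammation for the antibody to suppress. Intact SPI-1 does not ensure colitis at 24 hours with a SPI-2 mutant. An effective antibody could look inert, and more mice would not supply the missing signal.

Settle the pretreatment before the number. Ampicillin is more dependable for this endpoint, raising lipocalin-2 roughly 100-fold over streptomycin, though the trigger is unexplained and few colonies have been examined. As your strain is resistant, pilot one 20 mg oral gavage in 50 µL sterile water, 24 hours ahead of 5 × 10^7 CFU. Look for a low preinfection baseline and day-one values comfortably over 200 ng/g, backed by histology. Then calculate group size from the spread of those log values, and give both arms that same ampicillin regimen.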